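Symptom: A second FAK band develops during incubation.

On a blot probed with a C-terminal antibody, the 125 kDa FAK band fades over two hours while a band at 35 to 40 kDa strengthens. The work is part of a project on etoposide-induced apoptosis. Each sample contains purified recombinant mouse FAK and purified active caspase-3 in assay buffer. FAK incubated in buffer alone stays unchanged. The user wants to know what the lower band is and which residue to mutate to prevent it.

These samples contain only purified proteins, so nothing in the tube can transcribe or translate a gene. In living cells, DNA damage can induce FRNK, a separately made protein matching FAK's C terminus, while FAK independently declines. There, you would first test whether the small band needs its parent. Here, the added FAK is its only possible source. Read it as a cleavage product and map the site normally.

1. Preincubate the enzyme with QVD-OPh. Loss of the band supports cutting by the caspase rather than by a contaminating protease.
2. Scale up the reaction and stop it early enough to limit secondary cuts.
3. Identify the fragment's new N terminus by Edman sequencing or mass spectrometry. Expect it to follow an aspartate in the FAK sequence.
4. Change that aspartate to alanine, purify the mutant, and digest it beside wild-type FAK under identical conditions.

If the mutant no longer yields the fragment, you have confirmed the site that caspase-3 uses to produce it in vitro.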